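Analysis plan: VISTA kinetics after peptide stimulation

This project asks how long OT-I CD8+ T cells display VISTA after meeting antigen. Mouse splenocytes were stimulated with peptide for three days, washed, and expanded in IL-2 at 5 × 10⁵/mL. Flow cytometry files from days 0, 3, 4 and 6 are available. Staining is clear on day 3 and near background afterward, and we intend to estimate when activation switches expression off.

We will not fit a decline to these files, because it coincides with dilution. Activated mouse CD8+ cells can keep VISTA, but reseeding under approximately 3 × 10⁶/mL removes it from their surface within 24 hours.

We will repeat the time course, dividing the day 3 culture between 0.5 and 4 × 10⁶ live cells/mL in 96-well plates, and record VISTA and viability before reseeding and 24 and 72 hours later. This also checks a threshold supported by only one laboratory. Loss confined to sparse wells will be attributed to dilution, and kinetics will be estimated from healthy dense wells.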